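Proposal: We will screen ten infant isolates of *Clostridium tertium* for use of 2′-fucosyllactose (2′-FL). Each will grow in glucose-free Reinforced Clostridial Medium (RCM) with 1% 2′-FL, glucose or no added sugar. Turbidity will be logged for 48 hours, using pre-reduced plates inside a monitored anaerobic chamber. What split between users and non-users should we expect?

Review: Oxygen is the usual concern with plate assays, but your chamber and pre-reduction cover it. I am more struck that every verdict depends on one nutritional background. An organism can possess an ability without displaying it in a given broth, and growth on a simpler food doesn't test the extra machinery required. Here, any error from RCM would inflate your count of non-users, possibly to all ten.

The basal medium does hide use in *C. perfringens*, which can gain nothing from 2′-FL in RCM yet consume it in yeast-Casitone medium. The cause is unknown, so for your species this is a suspicion, and I can't predict the split.

Please run yeast-Casitone in parallel, with no-sugar, glucose and uninoculated controls in both media, and check residual 2′-FL by thin-layer chromatography. Count sugar loss with extra growth or fermentation in either medium as use. If a remaining negative carries a GH95 fucosidase gene, look for a secretion signal and for a fucosyllactose transporter. Either would justify a third medium.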